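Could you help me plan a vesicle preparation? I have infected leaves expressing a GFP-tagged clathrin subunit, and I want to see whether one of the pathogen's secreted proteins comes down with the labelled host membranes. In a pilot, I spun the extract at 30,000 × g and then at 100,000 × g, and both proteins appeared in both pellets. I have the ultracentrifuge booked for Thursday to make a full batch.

Two crude pellets can each contain bait and effector without yielding them together on beads. In leaves, expect co-purification mainly from the 30,000 × g pellet, probably because clathrin persists on larger compartments. Choosing by coated-vesicle size would miss these.

On Thursday, resuspend that pellet without detergent and give it priority for anti-GFP capture. Process the subsequent 100,000 × g pellet alongside it, since support comes from just one host and pathogen pair. Load eluates from matching tissue amounts, then judge both effector yield and the effector-to-bait ratio.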